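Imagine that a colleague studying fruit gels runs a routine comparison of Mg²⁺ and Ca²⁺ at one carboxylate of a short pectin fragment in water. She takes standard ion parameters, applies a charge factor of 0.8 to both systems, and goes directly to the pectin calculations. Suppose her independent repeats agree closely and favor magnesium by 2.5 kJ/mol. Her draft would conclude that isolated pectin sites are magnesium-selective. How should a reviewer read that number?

Both ions share one scaling factor, and the claimed preference is about the size of the error this can cause. In one acetate model, 0.8 describes magnesium acceptably but underbinds calcium by roughly 3 kJ/mol. Whether her pectin model does so is unknown. Agreement between repeats cannot settle it, because all of them use the same force field.

She should calculate acetate binding for each ion with her own water, ions and temperature, allowing about 3 μs each. After standard-volume and ionic-strength corrections, both affinities and their difference should be set against experiment. She should try a 0.4 nm ion–carbon cutoff and one that admits solvent-shared pairs, adopting the experiment's definition if it matters.

Any ion still out of range needs adjusting. For underbound calcium, 0.85 is a sensible first trial, though unproven for pectin, and calcium–oxygen contacts should remain near 0.23 nm. She should then show the pectin result under the original and any adjusted parameters, next to acetate.

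Until then, the reviewer should regard the selectivity as unresolved and request those calculations.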